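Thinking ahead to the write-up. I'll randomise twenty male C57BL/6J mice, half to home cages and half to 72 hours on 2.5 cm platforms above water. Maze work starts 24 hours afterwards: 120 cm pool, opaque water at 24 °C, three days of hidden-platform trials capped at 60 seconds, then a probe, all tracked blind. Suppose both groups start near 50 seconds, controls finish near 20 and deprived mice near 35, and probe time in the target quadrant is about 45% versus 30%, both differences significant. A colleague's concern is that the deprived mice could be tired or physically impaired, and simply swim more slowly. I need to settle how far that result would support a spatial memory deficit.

Escape latency depends on both route length and swimming speed. For speed alone to turn 20 seconds into 35, deprived mice would need to swim roughly 40% slower, about three days after leaving the platforms. That is unlikely, since fatigue should be greatest at the start. The similar initial latencies also argue against it, although the 60-second cap could compress an early difference.

The probe is more telling, because the proportion of time spent in a quadrant depends mainly on where a mouse searches. A slow mouse with intact memory would arrive a few seconds later and still concentrate its search there. Falling from 45% to 30%, against a chance level of 25%, would require losing about a third of the trial to extra travel or floating. The existing tracks would readily reveal this.

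The result would therefore support impaired spatial learning and memory, with slower swimming an unlikely explanation. Reporting swim speed and path length should answer the colleague directly, the expectation being similar speeds and longer paths in deprived mice. The deficit should be described as following 72 hours of platform sleep deprivation, since home-cage controls do not separate sleep loss from the stress of that procedure.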